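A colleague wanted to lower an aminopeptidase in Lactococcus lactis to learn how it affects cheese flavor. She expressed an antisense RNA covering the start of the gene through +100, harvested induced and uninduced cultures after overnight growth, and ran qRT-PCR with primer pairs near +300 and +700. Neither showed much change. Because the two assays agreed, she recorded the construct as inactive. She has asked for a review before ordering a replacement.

The construct should not be discarded yet, because neither assay examines the site where the antisense binds. A message can be cut there while the RNA downstream survives. Both of her amplicons would count that surviving RNA, so their agreement cannot establish failure.

The essential change is an amplicon that crosses the edge of the targeted region. She should put the forward primer around +10 to +30 and the reverse around +160 to +200. Only RNA that is continuous across most of the paired site will give this product. Putting both primers inside the region would also detect the antisense and its plasmid, whereas neither contains the outer primer's site.

The repeat should run as follows.

1. Harvest early as well as late, since antisense levels and knockdown may fade overnight. Treat the RNA with DNase and make one random-primed cDNA preparation per sample.
2. Run the new pair alongside a reference gene, the pair near +300, and a pair in each later gene of the operon.
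3. Confirm antisense induction with one primer in transcribed vector sequence and one in the insert.
4. Report 2^(−ΔΔCt) separately for each amplicon, where ΔΔCt is target-minus-reference Ct in induced cells minus the same difference in uninduced cells.
5. Verify that the new pair gives no meaningful product from plasmid free of chromosomal DNA, and that inducer leaves its signal unchanged in empty-vector cells.
6. Reverse-transcribe an equal mixture of induced and uninduced RNA. A signal below their linear average suggests that antisense is interfering with the assay.

A fall confined to the boundary indicates a local effect. If later genes fall too, they may contribute to any flavor change. If nothing falls despite induction, she should assay peptidase activity, because translation could still be blocked. Support for this positional effect is narrow and results differ between labs, so her own comparison of the amplicons must settle whether it occurs in Lactococcus.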